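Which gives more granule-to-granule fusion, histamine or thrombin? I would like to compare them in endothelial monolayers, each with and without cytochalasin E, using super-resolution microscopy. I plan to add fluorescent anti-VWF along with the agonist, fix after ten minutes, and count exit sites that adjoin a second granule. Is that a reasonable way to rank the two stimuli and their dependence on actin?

Best answer: Stain after fixing, without permeabilising, so that the antibody marks external VWF once secretion has stopped. When HUVECs are stimulated with PMA, anti-VWF and cytochalasin E together produce a large excess of granule contacts, although the drug alone produces none and the antibody very little. Whether histamine or thrombin does likewise is unsettled, and if they differ in this, your ranking could reflect the label. You can check by running each condition with and without antibody during stimulation, staining everything afterwards. Rank the agonists using the antibody-free wells.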